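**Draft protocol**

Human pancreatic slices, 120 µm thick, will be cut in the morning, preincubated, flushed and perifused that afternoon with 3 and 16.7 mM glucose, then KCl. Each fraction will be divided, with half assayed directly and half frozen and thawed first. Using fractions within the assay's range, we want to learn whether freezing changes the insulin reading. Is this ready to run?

**Comments**

The tissue is being stimulated within hours of injury, when cells commonly work below capacity. In these slices, cutting temporarily lowers the glucose response despite washout, so a donor's baseline would have to wait for about 24 hours of well-oxygenated culture.

That distortion matters when the conclusion concerns the tissue. Yours concerns two portions of the same liquid. However little insulin the slices release, both halves start with the same concentration, so blunted secretion cannot create a difference between them. Run it as drafted.

1. Perifuse on the day of cutting, at 100 µL/min.
2. Mix each fraction and divide it between identical tubes.
3. Freeze and thaw one, and assay both on the same plate.
4. Report the frozen-to-unfrozen ratio for each pair.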